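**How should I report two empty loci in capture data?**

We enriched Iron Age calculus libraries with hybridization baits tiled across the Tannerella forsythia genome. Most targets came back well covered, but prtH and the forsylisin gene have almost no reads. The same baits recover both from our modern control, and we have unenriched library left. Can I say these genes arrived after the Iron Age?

**Best answer:** Not from these data. Baits, like read mappers, accept close relatives. Old calculus often holds *Candidatus* Tannerella abscondita, a sister species that lacks both genes and so resembles *T. forsythia* before a supposed gain of virulence.

Shotgun sequence your unenriched libraries, since capture misses unbaited regions, then assemble and bin each de novo. Cluster the bins with genomes from the whole genus at 95% average nucleotide identity, checking that clusters form clades. Choose references afterward, and compare genes across periods only within a species.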